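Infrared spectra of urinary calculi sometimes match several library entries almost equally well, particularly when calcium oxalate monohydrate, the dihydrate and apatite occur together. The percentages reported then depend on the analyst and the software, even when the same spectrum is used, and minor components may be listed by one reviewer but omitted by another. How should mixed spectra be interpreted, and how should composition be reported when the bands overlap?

Interpret mixed spectra from diagnostic bands, treating library matches as suggestions, and report approximate proportions. Near-equal match scores usually mean that the spectrum cannot distinguish those compositions.

The monohydrate shows a sharp band near 780 cm⁻¹ and several resolved water bands between about 3000 and 3500 cm⁻¹. The dihydrate has a broader, weaker 780 band and a single broad water envelope. The band near 1315 cm⁻¹ shifts toward 1325 as dihydrate increases. Apatite gives a strong band near 1030 cm⁻¹, best confirmed by the pair near 565 and 603 cm⁻¹ if your range allows. Second derivatives help separate overlaps.

For consistency, fix the baseline correction, library and fitting region in a written procedure, and check it against weighed mixtures measured in the same mode. Inspect the residual after fitting, and accept a minor component only when its own bands are visible. Sampling core and surface separately often simplifies the mixture, and gentle grinding without heat protects the dihydrate.

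Report components in order of abundance, rounded to the nearest 10%, and list confirmed ones below about 10% as minor or trace. If the hydrates cannot be resolved, give total calcium oxalate and say which predominates. Always mention confirmed struvite, cystine or drug components, because even small amounts affect management. Send disputed spectra to a second reader, and use X-ray diffraction when the distinction matters clinically.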